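How much can a missing scrap matter? Flatten a retina on a slide, and you lose some thinly populated rim. Cell density then reads high, and if diseased retinas lose more rim, real cell loss can be hidden.

Or dissect a crab's hormone-storing organ near the molt, when it is fragile. One hormone sits in small patches that tear away easily, so damage can pass for secretion. In both cases the lost piece is unlike the rest, and groups may lose it unequally.

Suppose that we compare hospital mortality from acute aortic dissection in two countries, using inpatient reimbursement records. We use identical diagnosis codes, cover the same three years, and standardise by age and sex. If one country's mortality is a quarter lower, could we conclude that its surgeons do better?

Our records, too, have been cut from something larger, and an uneven cut can create a difference. Our rim is the first hours after arrival, though it is rich in deaths, as the crab's patches are in hormone. A country that loses it would look safer. That happens with infarction, so here we should suspect it and withhold our praise.

Billing determines whether someone who dies in the emergency department ever becomes an inpatient. Find each country's rule, and compare the shares of deaths on day zero. Where early deaths are omitted, add them to both deaths and cases. If you can't obtain them, trim both countries alike, removing all same-day stays, whether fatal or not.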